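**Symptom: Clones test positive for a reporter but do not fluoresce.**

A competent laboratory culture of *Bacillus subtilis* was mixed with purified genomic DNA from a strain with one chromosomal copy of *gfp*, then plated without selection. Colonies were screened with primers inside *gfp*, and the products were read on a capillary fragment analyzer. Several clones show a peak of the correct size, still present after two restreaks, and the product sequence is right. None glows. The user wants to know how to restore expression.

**Likely explanation:** The culture was deliberately exposed to donor DNA containing the very sequence that the primers detect. Added DNA can make colonies PCR-positive without becoming part of their genomes. A fragment analyzer still reads an endpoint reaction, so template far below one copy per thousand genomes may produce a convincing peak. Its sequence will be correct, and restreaking cannot be relied on to clear trace signals. Find out whether the clones have about one *gfp* copy per chromosome before working on expression.

**What to do:**

1. Prepare DNA from an early purified culture of each clone.
2. Set up replicate qPCRs for *gfp* and single-copy *tuf* at equal DNA inputs. Include the donor strain, the untreated recipient and an extraction blank.
3. Confirm specific products by melting curve. Fit Cq against log10 template for a dilution series of each assay, and take E = 10^(−1/slope).
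4. Work out R = E_gfp^ΔCq_gfp / E_tuf^ΔCq_tuf, where each ΔCq is donor minus clone.
5. Look for clusters in log R. An R within about twofold of the donor's supports carriage. An R near 0.001 or below is a trace signal. Between these, replate and test several colonies, since the clone may be mixed or losing the gene.
6. Follow R for about five passages. A stable transformant keeps its level, whereas a trace stays low, vanishes or comes and goes.
7. Sequence the genomes of representative and uncertain clones, searching raw reads as well as assemblies. Expect *gfp* between the intended flanks at about chromosomal depth. With only a few clones, this can replace qPCR.

**Next action:** Investigate expression only in confirmed carriers. If there are none, repeat the transformation, preferably with selection.

**Caution:** The boundaries are unvalidated guides, so compare them with your controls and genomes. Leftover donor DNA is plausible here, but a low ratio could also reflect rare transformed cells or contamination.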